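Seeing no DNA synthesis in mouse gut bacteria, a hasty observer would blame the labelling chemistry. Yet cells that barely label in diluted faecal liquid label well when it is mixed equally with rich broth. The liquid alone probably cannot sustain replication. A measurement can thus describe the food provided as much as the organism tested.

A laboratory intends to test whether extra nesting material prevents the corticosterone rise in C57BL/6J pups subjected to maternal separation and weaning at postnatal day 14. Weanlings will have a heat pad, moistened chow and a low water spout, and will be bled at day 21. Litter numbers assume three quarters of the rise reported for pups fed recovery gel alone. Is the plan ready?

The expected response has been carried from one diet to another. When nutrient supply limits an organism, changing that supply can switch a response on or off. The weaning food stands where the incubation liquid stood, but enrichment, which restores the bacterial signal, removes this one. The nesting material would probably have nothing to prevent.

The plan is not ready. Low-protein, vitamin-free gels lower weight and raise corticosterone, perhaps through malnutrition, whereas moistened chow leaves both close to control values. No discount converts one result into the other. Pilot several chow-fed separated litters against normally reared ones. If a difference appears, estimate litters per group as 16 × (SD/difference)², using the standard deviation of litter means. If it is near zero, consider behaviour or stress reactivity as the outcome.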